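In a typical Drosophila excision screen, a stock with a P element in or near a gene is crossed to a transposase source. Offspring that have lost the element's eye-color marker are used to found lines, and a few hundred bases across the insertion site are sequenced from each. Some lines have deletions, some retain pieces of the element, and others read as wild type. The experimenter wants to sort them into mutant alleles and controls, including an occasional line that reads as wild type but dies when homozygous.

Each line descends from a chromosome that transposase cut and the cell repaired. Its sequence therefore consists of the parental sequence, with all its existing polymorphisms, plus whatever changed during or after excision.

If every change began at the cut, a clean read across the site would prove precise repair. But a line with no remnant can carry an indel of just a few bases 1–2 kb away. The evidence is sparse, the frequency is unknown, and the link to repair is inferred. Even so, the possibility means that a short read can pass a damaged control or get a useful allele discarded. The procedure follows from this.

1. A second, normal chromosome confuses the reads, so extract DNA from homozygotes. For lethal lines, use a GFP balancer and pick nonfluorescent embryos.
2. The lesion need not touch the site, so design overlapping amplicons covering at least 2 kb on each side, extended over the whole transcript and promoter. This is the decisive step, and it means about 5 kb for a small gene.
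3. A few bases make no visible difference on an ordinary gel, so sequence every product.
4. Old polymorphisms also differ from the genome assembly, so sequence the same interval in the parental insertion stock, the background strain and the other alleles.
5. Changes unique to the mutant are the candidates. Keep even tiny or non-coding ones, and confirm each by independent PCR.
6. A new change may be harmless, so test complementation against a spanning deficiency, independent alleles and mutations in neighboring genes. Failure with the deficiency and alleles implicates the locus, whereas complementation of the deficiency points elsewhere.
7. Confirm the gene by transgenic rescue, and measure its expression and that of its neighbors. Normal levels do not exclude a lesion, and rescue does not prove a particular indel causal.

If the phenotype maps here but nothing differs, widen the window, since the maximum distance is unknown.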